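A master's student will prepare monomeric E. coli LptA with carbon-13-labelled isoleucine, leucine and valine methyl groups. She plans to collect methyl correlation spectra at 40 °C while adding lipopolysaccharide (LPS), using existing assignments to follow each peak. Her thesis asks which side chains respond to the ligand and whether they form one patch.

**1. Which choice matters most?**

She should start with purified smooth LPS, which retains the O-antigen. Laboratory-purified O157:H7 material gives monomeric LptA small, mappable shifts at 0.8 mg/mL. Picking rough LPS for its simplicity could hide the interaction, since it can show no binding even in detergent.

**2. Would success prove that O-antigen frees more LPS molecules to bind?**

It would not. Improved dispersal is one possible explanation, alongside chemical differences and detergent masking. Smooth LPS also forms aggregates, and smaller ones do not necessarily leave more monomer in solution. Even comparing both forms in one detergent-free buffer would reveal only which preparation works.

**3. How does she get from the first addition to a patch?**

She records free protein, then adds around 0.1 mg/mL, with equal buffer additions as her control. Before each new dose, she divides peak intensities by their initial values. Some sugar- or membrane-binding proteins suffer domain-wide losses that prevent site mapping, and less LPS may not rescue the shifts. If her signals survive, she should continue to 0.8 mg/mL and report where shifts above two standard deviations cluster.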